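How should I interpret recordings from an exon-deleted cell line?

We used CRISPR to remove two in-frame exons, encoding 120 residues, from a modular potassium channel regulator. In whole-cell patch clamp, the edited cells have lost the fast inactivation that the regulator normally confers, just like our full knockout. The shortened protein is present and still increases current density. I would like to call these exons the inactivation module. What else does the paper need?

Make a continuous series of small deletions, roughly 10 to 25 residues each, through those exons and the coding sequence on either side. Express them in your knockout alongside fragments lacking the exons, all from one isoform. Editing the genome carries the same risk as cutting a plasmid: losing 120 residues can silence a nearby element that remains intact. Increased current density shows only that another function survived.

Measure the fraction of current inactivated at a fixed time, and calculate (mutant − empty vector)/(wild type − empty vector) from parallel recordings. A small deletion within the exons that removes inactivation supports your label. If only an adjacent deletion does so, and a fragment bearing that segment works without the exons, name that segment instead.

Before naming anything, swap each required stretch for scrambled or unrelated residues without changing its length. You may simply have shortened a tether. If inactivation comes back, report a probable spacer. Evaluate current density on its own, because the same stretch can serve the two functions differently.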